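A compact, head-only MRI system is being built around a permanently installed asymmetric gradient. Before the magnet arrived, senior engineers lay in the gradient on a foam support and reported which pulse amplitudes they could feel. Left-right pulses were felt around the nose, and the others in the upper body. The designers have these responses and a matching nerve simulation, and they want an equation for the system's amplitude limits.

Ordinarily one fits threshold against rise time and subtracts a common margin, but this silently fixes head position and age at their bench values.

Consider how a response arises. Someone feels a pulse when its zero-to-peak amplitude G exceeds their threshold, which is roughly linear in zero-to-peak rise time τ. Age and footward displacement raise that line, especially on the face-stimulating left-right axis, where a centimeter can add about 20 mT/m. Shoulders block inward errors, so unverified placement probably inflates thresholds.

Let mean-centered age and offset, φₖ, alter both intercept and slope. Logistic scatter between people then gives

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

At P = 0.5 the left side vanishes, so

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Estimating these terms requires left-right measurements in the finished scanner, on 20–30 people spanning the intended ages, with glabella offsets read from localizers. Test at deepest insertion and 2 and 4 cm footward, since the quoted slope comes from one coil. Set limits below G50 for the youngest, deepest-positioned users.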